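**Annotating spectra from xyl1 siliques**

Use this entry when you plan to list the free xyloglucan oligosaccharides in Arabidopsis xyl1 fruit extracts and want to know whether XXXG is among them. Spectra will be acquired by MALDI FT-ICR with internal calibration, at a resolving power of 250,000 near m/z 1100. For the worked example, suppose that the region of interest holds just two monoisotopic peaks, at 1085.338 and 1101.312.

These peaks take the ordinary assignment, as the sodium and potassium adducts of unmodified XXXG.

1. **Note the instrument and resolving power with the peak list.** They determine how much a peak at 1101 can tell you. On a routine MALDI-TOF, the potassium adduct of XXXG blends with the sodium adduct of oxidized XXXG, which is found in extracts of germinating xyl1 seeds. The two lie 0.021 Da apart. At a resolving power of 250,000, peaks here are only about 0.004 Da wide, so they would appear separately.

2. **Assign 1085.338 to [M+Na]⁺.** It matches the calculated value for XXXG, whose composition is Hex₄Pent₃, and it gives you a reference within the same spectrum.

3. **Subtract that mass from the heavier one.** This is the step that decides the matter. The difference, 1101.312 − 1085.338, is 15.974 Da, exactly what replacing sodium with potassium produces. An additional oxygen would produce 15.995 Da and put a peak at 1101.333, where this example has none.

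4. **Assign 1101.312 to [M+K]⁺.** The xyl1 genotype is no reason to hesitate, because the assignment follows from the measured mass. It also holds wherever the potassium came from, whether the tissue, the matrix or the glassware.

5. **Proceed without further runs.** Respotting with sodium and negative-mode LC-MS/MS are ways to sort out an unresolved 1101 peak. Here they would spend sample and instrument time on a question the spectrum already answers.

6. **Keep three decimal places in the record.** Rounding to 1101 would discard the evidence that a later reader needs to verify the assignment. Write the 15.974 Da spacing beside the two masses.

7. **List one compound.** Both ions come from the same sugar, so enter unmodified XXXG as detected, cite its two adducts, and move on to the rest of the spectrum.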